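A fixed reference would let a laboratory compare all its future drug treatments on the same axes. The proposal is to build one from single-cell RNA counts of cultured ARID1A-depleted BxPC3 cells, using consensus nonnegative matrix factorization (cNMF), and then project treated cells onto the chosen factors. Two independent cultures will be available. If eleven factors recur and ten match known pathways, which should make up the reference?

Keep all eleven, and test the unmatched factor before labeling it. The reasoning starts from the model:

expression ≈ Σ (cell's factor usage × factor's gene weights).

Fitting minimizes reconstruction error. It requires neither a common pathway nor tight correlation among a factor's genes. Indeed, these cells yield a recurrent, weakly coexpressed factor that tracks clonal ATAC peak entropy, and SMARCA4 degradation lowers its module score. Omitting that axis could hide a drug response.

However, fitting also extracts factors from noise, so a baseline is needed. Permuting each gene independently across cells preserves its distribution while destroying its relationships. Therefore permute 1,500 variable genes plus the candidate's top 50 and refit eleven factors, 30 times over.

For real and permuted factors alike, normalize usage per cell and take the top 20 genes and top 5% of usage-positive cells. Compute median cell-cell Pearson correlation across 200 samples of up to 100 cells.

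Expect similarity below the baseline. Since that alone may not exclude technical factors, seek the same behavior in the second culture. Build the reference on eleven axes, leaving the eleventh without a cell-state name.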